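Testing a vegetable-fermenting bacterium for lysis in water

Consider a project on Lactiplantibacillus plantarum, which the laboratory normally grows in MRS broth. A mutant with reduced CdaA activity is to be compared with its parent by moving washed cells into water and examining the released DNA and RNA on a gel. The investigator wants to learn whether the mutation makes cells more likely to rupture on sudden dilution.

Most investigators would simply harvest from MRS, but similar lanes from a single medium could be misleading. In cefuroxime-sensitive Lactococcus lactis with partial cdaA defects, growth with NaCl reduces subsequent lysis despite washing. Whether L. plantarum behaves this way is unknown, so begin with two media.

Grow both mutant and parent in MRS and in unsalted glucose-yeast extract broth (GY). The latter requires 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 in each liter.

When each culture approaches an OD600 of 0.5, sediment 1.5 mL. Wash with pH 6.5 buffer containing 0.1 M K2HPO4 and 10 mM MgSO4, followed by a tenfold dilution of it. Disperse the cells in 100 µL of pure water, spin within 60 seconds, and compare 20 µL portions on a single gel. Should all lanes be empty, examine the saved washes and a deliberately lysed sample.

Continue with MRS if it reveals a difference between the strains. Adopt GY if the difference appears only there.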